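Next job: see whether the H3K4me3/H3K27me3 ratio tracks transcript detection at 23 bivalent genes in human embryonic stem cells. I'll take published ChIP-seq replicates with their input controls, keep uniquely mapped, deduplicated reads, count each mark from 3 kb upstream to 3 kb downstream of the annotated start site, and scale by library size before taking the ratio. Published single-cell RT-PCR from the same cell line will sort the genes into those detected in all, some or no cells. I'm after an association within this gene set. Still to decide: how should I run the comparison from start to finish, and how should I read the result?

Let's start with what our window captures. H3K4me3 usually concentrates within a kilobase or two of the start site, while H3K27me3 can spread well beyond 3 kb, so we will count most of one mark and only part of the other. Could that manufacture a trend? Missing a similar fraction at every gene would just rescale the ratios. To mislead us, the mismatch would have to reorder genes substantially and in step with detection class. That seems unlikely, because 6 kb covers the core bivalent promoter, and local balance is what we want to measure. Repeating the count at 2 kb and 5 kb either side is enough to show how stable the ranks are.

We might also worry that the antibodies enrich with different efficiencies, which library scaling does not fix. That mainly shifts all the log ratios together, so we can compare genes, although a ratio of one does not mean equal amounts of the marks. Likewise, mappability and copy number largely cancel because both counts come from the same interval.

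So we can run it as planned. We fix the three detection classes first, process both marks on one genome build, and use the inputs to confirm enrichment and flag odd loci. We scale the counts, calculate log2 H3K4me3/H3K27me3 with a small pseudocount, and average concordant replicates to get one value per gene. We then plot all 23 values by class and test the ordered trend from none through some to all, using Kendall's tau-b with a permutation p-value. If the ratio tracks detection, we should see it lowest in undetected genes and highest in those detected in every cell, probably with overlap. We read that as an association between population promoter chromatin and detection in this gene set, without inferring causation or that both marks share a cell. A flat result with 23 genes would leave a modest association open.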